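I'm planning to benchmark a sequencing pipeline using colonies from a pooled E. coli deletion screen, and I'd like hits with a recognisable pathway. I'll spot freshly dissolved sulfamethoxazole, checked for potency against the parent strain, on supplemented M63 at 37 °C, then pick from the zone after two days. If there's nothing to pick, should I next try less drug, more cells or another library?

People usually suspect the drug stock first, but yours will be fresh and checked.

Look instead at what your three alternatives have in common: each keeps the same deadline. If a response is real but sluggish, a test that ends too soon will keep calling it negative, however often you restart. Cancer pharmacologists see this with inhibitors of the enzyme MTAP. Some cell lines appear indifferent on day six and are highly sensitive by day twelve, possibly because making more enzyme protects them for a while.

On your plates, resistance needn't mean full-speed growth. Mutants within the zone are still partly inhibited, and can be invisible long after the surrounding lawn is complete. You could discard a perfectly good library, along with the folate-related deletions that would make a recognisable benchmark.

The next thing to try is putting those same plates back in the incubator. Two days works for other antibiotic classes, but sulfonamide-resistant colonies can need about a week, so an empty zone at that stage is no evidence against resistance. Photograph it, protect the agar from drying and pick on day seven. Set up parent-only plates from the start, so that you can recognise background from spontaneous mutation or fading inhibition. For your benchmark, use genes that turn up in at least two separate colonies.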